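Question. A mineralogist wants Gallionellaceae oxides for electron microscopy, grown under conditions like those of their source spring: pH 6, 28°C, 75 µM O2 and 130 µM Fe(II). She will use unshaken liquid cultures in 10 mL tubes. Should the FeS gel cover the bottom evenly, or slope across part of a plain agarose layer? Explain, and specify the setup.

Model answer. The product is meant to record an environment, yet it sinks through a vessel containing several. Material that goes on forming after it settles reflects its resting place.

With even coverage, that place is FeS, almost devoid of oxygen. The cells probably descend with the oxides and grow poorly, so she risks describing a deposit with little bacterial contribution as typical of the spring. How its appearance would change cannot be predicted.

She should choose the slope, which leaves an FeS-free shelf. On 1–2 mL of solidified 0.5% agarose, she should set 0.5–0.8 mL of FeS gel at 45°, then add 4 mL of medium reproducing the spring's major ions, leaving air above. After checking in sterile tubes that shelf O2 and Fe(II) approach 75 and 130 µM, she should grow her cultures and image only precipitates taken from the shelf.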